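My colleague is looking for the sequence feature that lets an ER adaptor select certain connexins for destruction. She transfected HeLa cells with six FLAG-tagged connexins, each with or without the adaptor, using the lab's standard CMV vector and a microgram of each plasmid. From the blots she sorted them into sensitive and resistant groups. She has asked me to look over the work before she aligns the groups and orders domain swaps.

The swaps should wait, because the groups may reflect expression level. An abundant connexin can bind the adaptor and still persist, probably because the cell's own ER degradation machinery is full. More adaptor would not relieve that limit.

She should first move the connexins to a weaker promoter, such as SFFV U3, and find their lowest reliably measurable doses, keeping total DNA constant. Adaptor titration comes afterward, avoiding an excess that could erase real selectivity.

For each connexin, she should divide the signal with adaptor by the signal without, then divide by the equivalent ratio for an unrelated FLAG protein in the same vector. If this fraction shrinks at lower expression, degradation was being masked. A connexin belongs in the resistant group only if the fraction plateaus near one while a known sensitive substrate is lost, and a chase agrees.

The promoter effect is not established for connexins, so her original design may pass this check. Once the groups hold across low doses, the alignment is worth doing.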